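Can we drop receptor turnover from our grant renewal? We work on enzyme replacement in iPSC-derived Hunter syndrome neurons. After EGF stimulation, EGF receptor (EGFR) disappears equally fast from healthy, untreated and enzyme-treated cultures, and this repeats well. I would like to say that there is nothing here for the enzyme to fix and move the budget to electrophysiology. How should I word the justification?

You can justify only the statement that EGFR degradation is preserved. Receptor loss depends on uptake and sorting as well as proteases, so one cargo can behave normally while another stalls. In mucopolysaccharidosis VII, neurons can handle EGFR well yet have an enzyme-correctable failure to degrade CAR, the raft-associated coxsackievirus and adenovirus receptor. That rests on little evidence and may not extend to Hunter syndrome, but check before moving the money.

Run CAR alongside EGFR in your three neuronal groups. Apply recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, replace it with ligand-free medium at 37°C, and lyse at 0, 0.5 and 2 hours. Tune the conditions until healthy neurons lose roughly half their CAR. Percent remaining is 100 × (CAR/actin at harvest) ÷ (CAR/actin at time zero).

If CAR lingers in patient cells and enzyme restores its loss, you have a treatment endpoint worth funding. If both receptors behave normally, shift the budget and name the two you tested.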